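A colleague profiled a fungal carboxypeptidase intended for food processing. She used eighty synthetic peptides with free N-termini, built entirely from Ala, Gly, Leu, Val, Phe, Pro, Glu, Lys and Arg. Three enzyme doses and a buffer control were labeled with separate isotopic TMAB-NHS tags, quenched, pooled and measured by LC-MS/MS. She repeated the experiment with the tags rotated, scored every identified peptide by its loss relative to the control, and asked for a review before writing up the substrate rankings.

The usual approach reads the loss of a tagged peptide as cleavage, and its weakness is that labeling can also cause loss. Impurities in TMAB-NHS preparations can iodinate Tyr and His or cyanylate Cys, depleting the unmodified peptide by different amounts in different channels. Where a library contains those residues, one searches for the side products and by default excludes every peptide that carries them.

Her library was built from nine amino acids, and Cys, Tyr and His are not among them. These reactions have no target here. She was right to score every identified peptide, and she can finish the analysis in the ordinary way.

1. She should search against the synthetic sequences with TMAB on N-termini and Lys, allowing shortened C-termini to capture the products.

2. She should verify that each peptide has as many tags as free amines, that its charge suits its sequence, and that b or y ions explain most major fragments.

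3. She should compute cleavage at each dose as 1 − enzyme intensity / control intensity. A peak at one quarter of its control, for example, corresponds to 75% cleavage.

4. She can classify peptides with at least 60% cleavage at the highest dose as good substrates and those with 20–60% as weak substrates. Each call needs a consistent trend across the doses.

5. She should list rising peptides separately and match them to their likely parents, which shows which residues were removed.

6. She should confirm that the two replicates agree, with losses tracking the enzyme dose after the rotation of tags.

The rankings can then be written up from the full set, with no residue filter or additional reagent testing. As with any designed library, her conclusions about specificity extend only to the residues and positions that it represents.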